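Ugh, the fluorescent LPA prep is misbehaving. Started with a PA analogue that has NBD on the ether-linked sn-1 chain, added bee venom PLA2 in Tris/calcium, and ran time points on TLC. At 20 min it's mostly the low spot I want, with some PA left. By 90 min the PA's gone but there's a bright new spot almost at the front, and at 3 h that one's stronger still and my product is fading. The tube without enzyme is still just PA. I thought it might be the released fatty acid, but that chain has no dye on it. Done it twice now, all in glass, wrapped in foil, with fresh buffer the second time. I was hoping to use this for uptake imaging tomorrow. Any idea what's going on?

My best bet is phosphatase contaminating your PLA2. Bee venom contains an acid phosphatase, and removing LPA's phosphate would leave NBD-alkylglycerol, which still fluoresces and runs near the front. That fits your product rising and then fading.

For tomorrow, stop a fresh digest at about 15 to 20 minutes by extracting with acidified chloroform/methanol. EDTA alone stops PLA2 but won't stop this phosphatase. Purify the LPA band by TLC, elute with chloroform/methanol/water (1:2:0.8), dry, and freeze in the dark.

Alongside it, try these small digests against an untreated one for 90 minutes:

- Add 1 mM sodium orthovanadate. Suppression of the fast spot supports a phosphatase. Avoid fluoride and phosphate, which precipitate calcium.
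- Raise the pH to about 8.5, where PLA2 works well and acid phosphatase works poorly.
- Use a purer lot or porcine pancreatic PLA2 if you can borrow some. Changing enzyme is the best lasting fix.

To confirm the identity, treat a little purified LPA with alkaline phosphatase and check that its product runs with your unknown, using a less polar solvent to bring both off the front.

Recheck the probe by TLC just before imaging, then deliver it with 0.1% fatty acid-free BSA. The neutral product enters cells readily, so even a little could pass for LPA uptake.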